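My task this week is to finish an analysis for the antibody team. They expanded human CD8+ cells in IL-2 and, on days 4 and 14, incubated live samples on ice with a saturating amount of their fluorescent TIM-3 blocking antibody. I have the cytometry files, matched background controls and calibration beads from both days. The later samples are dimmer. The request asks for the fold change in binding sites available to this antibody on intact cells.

Does the age of these cultures complicate anything? It would if I were being asked about overall TIM-3 abundance. After two weeks in IL-2, effectors may house much of the protein internally, and dimmer staining can then coexist with a larger total.

But the request specifies sites available on intact cells. Anything inside lies outside that definition, and the team measured binding with the very antibody they care about. The existing files answer the question, so I have no reason to ask for permeabilized samples or lysates.

I'll use the beads to put both acquisition days on one scale, select viable single CD8+ cells, and subtract the corresponding background from each median. Then I'll divide each donor's day 14 value by that donor's day 4 value and show the individual ratios with their geometric mean.

If the corrected ratios are below one, I'll write that late cells offer fewer accessible binding sites, and give the fold change. That is the quantity the team asked for, and I can send it today.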